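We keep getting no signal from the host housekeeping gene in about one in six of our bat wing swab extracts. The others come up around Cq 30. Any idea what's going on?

Most likely those swabs picked up too little bat DNA. Wing swabs collect few cells, and the yield varies widely with pressure, moisture and handler. Look at the spread of your successful samples: a tail running out to Cq 35 or beyond fits low input, whereas a tight cluster at 30 with nothing in between suggests inhibition, failed extractions or a species mismatch.

Before using any extract, sort the failures by species, collector, site and extraction batch. If they fall in one species, suspect primer or probe mismatches, and confirm with tissue DNA from that species or a broad mammalian assay. If they follow an extraction batch, look for incomplete lysis, ethanol carryover or lost eluate. Clustering by collector points to technique, and by site to guano or cave sediment, both of which inhibit PCR.

Then run the failures and a few good extracts neat, diluted 1:5, and spiked with about 1,000 copies of a control template, with the same spike in water for comparison. A delayed or absent spike, or host signal appearing on dilution, means inhibition. Use the dilution, add BSA at about 0.4 µg/µl, or clean up the extract. A normal spike with no host signal means too little template, provided the assay suits the species.

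For low yield, moisten the swab with sterile water and roll it firmly a fixed number of times, say five passes on each wing. Keep the head in the lysis buffer throughout digestion, spin out the retained liquid, and elute in 50 µl. An exogenous DNA control added to the lysis buffer will distinguish extraction losses from poor swabs. If dropouts persist, switch to a mitochondrial target such as 12S or 16S, which has many more copies per cell. If you're measuring host RNA, switch to a DNA target for checking swab quality.

If this is pathogen screening, report negatives from the failed swabs as inconclusive. A clear pathogen positive still counts, provided your blanks are clean.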